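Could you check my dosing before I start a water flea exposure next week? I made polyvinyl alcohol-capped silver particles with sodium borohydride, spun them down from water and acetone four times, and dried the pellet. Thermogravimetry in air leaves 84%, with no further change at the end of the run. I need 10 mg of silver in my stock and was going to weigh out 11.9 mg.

Please get a silver assay first, because 84% is the most your powder could contain. Your reductant leaves sodium borate, which is poorly soluble in acetone-rich liquid and can follow the pellet through all four spins. It doesn't burn away, so your animals could receive less silver than you report.

Digest a known mass in nitric acid, find its silver fraction by atomic absorption, and weigh out 10 mg divided by that fraction. If it is clearly under 0.84, check for boron and sodium. You can remove borate by dialysis against water, but reassay afterward.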